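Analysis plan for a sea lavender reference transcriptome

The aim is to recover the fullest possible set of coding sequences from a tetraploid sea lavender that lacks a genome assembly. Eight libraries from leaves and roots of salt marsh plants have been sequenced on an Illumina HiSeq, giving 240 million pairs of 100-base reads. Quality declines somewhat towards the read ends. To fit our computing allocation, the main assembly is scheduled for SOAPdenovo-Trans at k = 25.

The choice of SOAPdenovo-Trans at k = 25 dictates how these reads must be prepared. The customary light trim, which gives Trinity and Trans-ABySS a small advantage, can cut this configuration's BUSCO recovery by about half.

We will therefore correct errors with Rcorrector and then apply Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, in that order. Retention of only about three quarters of the reads will not trigger looser thresholds. Uncorrected files will be archived for variant calling, because correction can blur gene copies in a tetraploid.

The best threshold is not established, so two libraries will first be assembled after both light and strict trimming. The strict reads will also be assembled at k = 21 and across multiple k-mers, settings at which SOAPdenovo-Trans can be at least as complete as Trinity. A Trinity assembly of the same libraries will serve as the benchmark.

BUSCO recovery, complete open reading frames and read mapping rate will determine the final workflow. Poor values on all three will prompt an adapter check and stricter trimming before any further sequencing.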